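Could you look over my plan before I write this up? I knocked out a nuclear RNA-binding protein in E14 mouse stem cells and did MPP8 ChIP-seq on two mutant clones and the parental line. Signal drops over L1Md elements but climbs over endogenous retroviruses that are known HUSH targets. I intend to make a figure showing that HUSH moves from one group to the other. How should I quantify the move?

Such tracks arise because the antibody recovers MPP8 both within HUSH and bound independently, notably at TRIM28-occupied LTR elements. Your retroviruses could therefore gain MPP8 while losing HUSH, even though they are real targets.

First, ChIP the defining subunit, TASOR, preferably endogenously tagged, in the parental line and both clones. Next, divide sites by TRIM28 occupancy, keeping LINE-1 and LTR elements apart. Then compute log2(mutant/parental) from normalized signal for both proteins in each group. Claim a move only if TASOR also rises at the retroviruses. Until then, report MPP8 changes and call HUSH occupancy there unresolved.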